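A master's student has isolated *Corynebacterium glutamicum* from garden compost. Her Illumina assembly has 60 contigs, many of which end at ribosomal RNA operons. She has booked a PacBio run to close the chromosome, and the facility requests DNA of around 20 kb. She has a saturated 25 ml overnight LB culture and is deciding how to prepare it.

**1. What is the usual approach, and why does it fall short?**

Tough bacteria are usually bead beaten, but that can leave pieces of just 2–8 kb. Detergent alone is gentler, yet may never open these cells.

**2. What should she do instead?**

She should pellet the culture and resuspend it in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/ml RNase A and 2% each of SDS, Triton X-100 and Tween-80, with 30 units of Zymolyase 100T. After 30 minutes at 50°C and 3 hours at 37°C, the lysate should be viscous. She then extracts with phenol:chloroform:isoamyl alcohol and precipitates with isopropanol, using inversion and wide-bore tips. A pulsed-field gel should show roughly 20 kb.

**3. Why use a yeast enzyme on cells without yeast glucan?**

Commercial Zymolyase contains protease as well as glucanase, and the 50°C step is meant to favor that protease. This explanation is unproven and experience across strains is thin, so she should include a tube without enzyme to see whether it helps.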